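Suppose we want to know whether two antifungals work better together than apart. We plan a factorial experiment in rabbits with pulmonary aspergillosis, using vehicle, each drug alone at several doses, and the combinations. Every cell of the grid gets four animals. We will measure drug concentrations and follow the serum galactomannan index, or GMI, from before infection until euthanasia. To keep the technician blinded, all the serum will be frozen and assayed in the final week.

That last decision needs changing. Some rabbits have a high GMI before they are ever infected, and it stays high. Put two in a combination cell and you may report antagonism that does not exist. Subtracting the baseline is unreliable, because high background masks change, especially near saturation. Drop them afterward and half the cell is gone. So read the baselines while you can still replace animals.

First, arrange reserves. To enroll N rabbits when a fraction p fail, expect to screen N/(1 − p), plus a margin for bad luck. Evidence on prevalence and on the benefit of screening is thin, so estimate p from your first delivery. It could be zero.

Second, assay during acclimatization, before placing catheters. Fix a cutoff beforehand, starting from 0.5 and checking it against your uninfected animals. Confirm positives on fresh blood and replace persistent ones.

Third, test again within a day before inoculation, and randomize only after seeing the numbers. If positives appear, test feed, bedding, fluids, and antibiotics, since the cause is unsettled.

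Fourth, sample before dosing, every one to two days, and at euthanasia. These tubes can wait for your blinded batch. A rabbit that first turns positive after inoculation stays in. If a baseline-positive rabbit was dosed, remove its GMI data blind to treatment, keep its drug concentrations, and report exclusions by cell. Its survival, culture, and histology are not directly affected.

Finally, estimate exposure, final GMI, and area under the GMI curve with a linked pharmacokinetic-pharmacodynamic model. Before assessing interaction, fit both responses for each drug alone to E = E0 − Emax × X^H/(X50^H + X^H). E0 is the untreated response, Emax the maximal reduction, X exposure, X50 the half-maximal exposure, and H the slope. Confirm that controls start low and rise, check flat, high profiles against baselines and lungs, and refit with excluded animals restored to show their influence.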